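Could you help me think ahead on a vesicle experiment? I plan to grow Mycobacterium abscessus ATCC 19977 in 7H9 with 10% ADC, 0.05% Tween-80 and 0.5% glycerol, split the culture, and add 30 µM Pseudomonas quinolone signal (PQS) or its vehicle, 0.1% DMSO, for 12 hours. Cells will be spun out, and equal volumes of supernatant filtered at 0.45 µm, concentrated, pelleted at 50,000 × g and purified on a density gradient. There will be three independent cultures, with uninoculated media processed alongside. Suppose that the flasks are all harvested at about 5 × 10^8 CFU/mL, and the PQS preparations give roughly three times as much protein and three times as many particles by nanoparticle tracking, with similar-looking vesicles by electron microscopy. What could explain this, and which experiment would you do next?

My first thought is that the flasks might differ in cell number or health. But DMSO is matched at a mild 0.1%, and tripling yield through growth would need roughly three times the biomass, which similar CFU makes unlikely.

Next I ask what would give this signal without any extra release. Tracking counts anything that scatters light, and poorly soluble PQS could aggregate with iron or albumin. However, aggregates would have to survive filtration, band with vesicles and outnumber them about two to one while escaping notice by microscopy. That seems unlikely, and uninoculated medium containing PQS should expose them.

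I take lysis more seriously. Vesicles are a tiny share of culture mass, so a few percent of cells breaking could supply the extra membrane without visibly changing CFU.

My reading would be that PQS really increases vesicle material about threefold per viable cell, most plausibly by inserting into the envelope or stressing it, with the release route still open. Next I would run a PQS dose and time course, measuring vesicles alongside supernatant DNA and a cytoplasmic enzyme, calibrated against known fractions of lysed cells. I would include cell-free control supernatant incubated with PQS to check for improved recovery. More vesicles without matching leakage would support shedding from intact cells.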